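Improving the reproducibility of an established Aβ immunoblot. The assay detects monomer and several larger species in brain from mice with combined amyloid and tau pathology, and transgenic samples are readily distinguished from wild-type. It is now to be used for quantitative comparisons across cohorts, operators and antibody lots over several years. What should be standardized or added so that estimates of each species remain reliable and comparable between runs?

First confirm that each band is Aβ, since wild-type controls cannot exclude APP fragments or cross-reactivity with transgenic tau. With 6E10, brain expressing mutant human tau can give a band near 55 kDa, possibly tau itself, that mimics a 56 kDa oligomer. Use APP-only brain, tau-only brain with at least as much tau as your samples, an end-specific antibody such as 82E1, Aβ immunodepletion and a secondary-only blot. Quantify only the species that pass, and don't subtract the tau-only signal, because tau levels differ between lines.

Then bank single-use aliquots of pooled reference brain at minus eighty, enough for the whole project. Run a dilution series on every gel and express each species relative to its own reference band, within its linear range and normalized to total protein. Synthetic Aβ can calibrate monomer.

Fix the extraction, freeze-thaw history, SDS concentration, heating, transfer, membrane boiling and imaging, because several of these change the apparent oligomer distribution. Randomize and blind samples, bridge new lots and operators side by side, and chart an independent control with preset limits, such as 20 percent.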